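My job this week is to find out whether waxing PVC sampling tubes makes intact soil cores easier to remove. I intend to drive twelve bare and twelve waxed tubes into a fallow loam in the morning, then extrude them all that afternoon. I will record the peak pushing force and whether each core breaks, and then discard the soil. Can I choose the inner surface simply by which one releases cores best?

Bare PVC makes me pause, because a liner can matter beyond handling. Wick-watered soybean in sand and calcined clay is stunted in unlined pipe but matures well inside polyethylene sleeves. For growing plants, I would use sleeves unless my own comparison showed them unnecessary.

These tubes, however, will hold soil for a few hours, and nothing will grow in them. Easy release really is the whole question. I will assign bare and waxed tubes randomly to sampling spots, extrude at one speed, and choose the surface that frees intact cores with less force.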